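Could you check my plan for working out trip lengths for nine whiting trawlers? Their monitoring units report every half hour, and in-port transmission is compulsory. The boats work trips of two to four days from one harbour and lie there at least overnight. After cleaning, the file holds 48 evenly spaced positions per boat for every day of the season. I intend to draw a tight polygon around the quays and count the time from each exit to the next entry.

Go ahead with the polygon. That rule fails when units fall silent around port, as they can even where transmission is compulsory. An unrecorded call then merges two trips, and you have to infer it from distance, speed and gap length. Your boats have all 48 positions every day, so each overnight stay appears inside the polygon and none can be hidden. Place each departure and arrival midway between the records on either side of the crossing, subtract, and allow up to about two reporting intervals of error.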